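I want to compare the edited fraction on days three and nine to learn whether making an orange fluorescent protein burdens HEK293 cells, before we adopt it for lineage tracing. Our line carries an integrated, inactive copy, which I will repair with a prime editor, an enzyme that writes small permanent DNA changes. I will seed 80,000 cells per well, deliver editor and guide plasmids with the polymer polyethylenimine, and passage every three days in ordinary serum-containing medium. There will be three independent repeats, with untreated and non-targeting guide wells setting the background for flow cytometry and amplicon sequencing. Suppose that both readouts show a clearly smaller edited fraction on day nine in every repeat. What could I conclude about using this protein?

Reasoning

A falling edited fraction measures the cost of an edit only if edited and unedited cells are otherwise alike. Before getting to that, I wonder whether the fall could be a measurement artifact. Silencing would reduce fluorescence but leave the repaired sequence, so agreement with sequencing argues against it. Plasmid dilution cannot erase a permanent edit either. Random drift is also implausible, since even a few percent of 80,000 cells is thousands, and the direction repeats three times. Edited cells really are losing ground.

But are they otherwise like their neighbors? Polyethylenimine delivers plasmid very unevenly, and editing happens mostly in cells that took up the most. Those cells also received the most toxic polymer and foreign DNA, and must make a large editor that nicks their genome. The unedited population is enriched for cells that escaped all this. Orange protein production is therefore tied to transfection stress within each well, and that stress can persist beyond day three.

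The size of that effect could easily be enough. HEK293 cells double about daily, giving roughly six doublings between measurements. If heavily transfected cells miss just one, an edited fraction of 20 percent becomes 10 parts against 80, or about 11 percent, with a completely harmless protein.

Would the controls expose this? Untreated and non-targeting wells contain essentially no edited cells. The non-targeting wells suffer similar delivery stress, but no edit marks their affected cells, so their decline goes unseen. Repeats reproduce the same bias, and both readouts count the same population.

I am confident that this result alone could not show that the protein burdens cells, and I would not reject it for lineage tracing on that basis. I would add parallel wells receiving a neutral edit at the same locus that leaves the protein inactive, with identical delivery, and follow them by sequencing. A similar decline would point to the editing procedure, while a clearly steeper loss of orange cells would implicate the protein.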